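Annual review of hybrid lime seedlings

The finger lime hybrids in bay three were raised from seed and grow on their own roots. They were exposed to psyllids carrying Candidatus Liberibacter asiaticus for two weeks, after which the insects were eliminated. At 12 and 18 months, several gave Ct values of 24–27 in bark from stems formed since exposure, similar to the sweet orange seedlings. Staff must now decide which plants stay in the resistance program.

Score the repeatedly positive seedlings as infected and remove them from the resistant pool. Stem results mislead when an attached infected rootstock or inoculum graft can keep feeding bacteria into the plant being tested. These seedlings have neither, so the ordinary reading applies.

1. Check that extraction blanks, no-template reactions, and unexposed plants were negative. This guards against contamination, as in any qPCR run.
2. Apply the usual starting cutoffs, with Ct up to 34 positive, 34–36 suspect, and above 36 negative. Readings of 24–27 are clearly positive.
3. Match plant labels across both dates. A strong, lasting signal in wood that grew after the insects were gone means that the bacteria multiplied and spread within that seedling.
4. Record those plants as susceptible and dispose of them under the containment rules. There is no need to wait for transmission grafts or forced regrowth, because continuing import cannot explain their results.
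5. Keep negative seedlings under routine testing and resample suspect ones. Psyllid inoculation can miss plants, so a negative result after one exposure does not establish resistance.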